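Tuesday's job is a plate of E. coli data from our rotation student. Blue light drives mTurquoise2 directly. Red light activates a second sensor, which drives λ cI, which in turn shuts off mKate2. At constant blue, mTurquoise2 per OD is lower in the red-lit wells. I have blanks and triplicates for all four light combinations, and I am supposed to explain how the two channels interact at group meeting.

Ribosome competition from mKate2 does not fit. Red switches that protein off, which should help mTurquoise2. I need to list the protein we cannot see.

In this wiring, cI should be high under red and under both colors, and low in darkness and blue alone. The dip therefore falls where cI is high. A cI inverter can suppress a neighbor that has no designed cI target, so that is my working explanation.

I will subtract backgrounds and calculate R = partner fluorescence per OD with mKate2 on / the same with mKate2 off. Here that means blue alone divided by blue plus red. Above one points toward the repressor, whereas reporter burden would give below one.

Then I will ask for the same red sensor driving mKate2 without the inverter. If mTurquoise2 stops responding to red, the inverter is implicated. That swap reverses mKate2's response and changes its load, and it cannot distinguish stray DNA binding from indirect physiology. Support for this effect comes from just one strain, so I will call it provisional until the control is done.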